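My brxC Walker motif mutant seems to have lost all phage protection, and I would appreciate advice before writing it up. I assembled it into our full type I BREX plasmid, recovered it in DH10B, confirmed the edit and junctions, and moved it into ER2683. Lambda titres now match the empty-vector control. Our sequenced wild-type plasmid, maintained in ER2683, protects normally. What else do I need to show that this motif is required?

First rule out a second mutation. Recovery in DH10B can favour BREX plasmids disabled anywhere in the operon, and your local reads could miss that. This host effect is not well characterised, so check by sequencing your current plasmid completely.

If it is damaged, repeat the assembly and transform directly into ER2683, which you know maintains the active system. Do not keep screening DH10B colonies. Fully sequence several new clones, then assay at least three biological replicates beside wild type, empty vector and a brxC deletion. Only an otherwise intact operon implicates the motif.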